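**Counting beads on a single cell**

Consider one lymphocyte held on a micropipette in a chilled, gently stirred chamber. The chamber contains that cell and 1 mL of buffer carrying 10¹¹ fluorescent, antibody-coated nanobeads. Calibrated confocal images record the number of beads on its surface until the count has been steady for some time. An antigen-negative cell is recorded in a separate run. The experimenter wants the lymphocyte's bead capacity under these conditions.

Before interpreting the plateau, compare the supply of beads with the demand. In a typical labelling tube, each cell has about 100,000 beads available and room for roughly 10,000. If only a few percent bind well, as is suspected but not directly established, the useful supply fails first. Such tubes can level off near half of capacity with most beads unbound, and they need successive portions of fresh beads until the count stops climbing.

Here, one cell has all 10¹¹ beads to itself. Even if just one bead in ten thousand were usable, there would be ten million, about a thousand times what the cell could carry. Stirring keeps them within reach. The cell cannot appreciably alter this suspension, so exchanging it would achieve nothing.

The standard treatment therefore applies. Subtract the negative cell's signal at each time point, fit b(t) = A(1 − exp(−kt)), and inspect the residuals for drift. Take A as this cell's capacity at the stated concentration and temperature. Measure further cells in the same way before quoting a population mean.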